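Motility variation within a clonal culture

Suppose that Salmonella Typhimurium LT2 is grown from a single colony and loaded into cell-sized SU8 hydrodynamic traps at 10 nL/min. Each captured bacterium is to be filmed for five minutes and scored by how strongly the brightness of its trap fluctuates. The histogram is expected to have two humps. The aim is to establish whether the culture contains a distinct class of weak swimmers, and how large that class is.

Counting the cells in the lower hump is not enough. Under these conditions, a bacterium can alternate between vigorous and weak motion, changing its signal roughly threefold. The lower hump collects both cells that remain slow and capable swimmers filmed mostly while quiet. Replicate cultures reproduce the same error, so each cell must be followed through time.

Record in phase contrast at 50 frames per second and extract the mean intensity of each trap. Keep only the occupied stretch, without arrival or departure. For a sliding 5-second window, divide the standard deviation (SD) by that of an empty trap:

M(t) = SD(window)/SD(empty trap).

This index describes confined motion and is not a swimming speed. Calibrate it at the same flow with dead cells and with LT2 whose motors are stopped by 20 μM CCCP. Whole-recording values are about 2 for these controls, 4 for the lower hump and 12 for the upper. Because the controls overlap the lower hump, cells should not first be removed by a nonmotile cutoff.

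The decisive step is to plot M(t) for the lower hump. Where many cells climb to the upper level, the hump exaggerates the slow class. Where they stay down even in extended recordings, retain the whole-recording scores and compare those cells with the stopped controls.

When switching appears, the following scheme is a sensible first attempt, although it has not been established as more accurate. Fit two Gaussians to the pooled window values, giving every cell equal weight, and take the crossing of the weighted densities as a threshold. Let q be the fraction of a cell's windows below it. Provisionally, q > 0.9 means persistently slow, q < 0.1 persistently fast, and anything else switching.

Repeat with other windows, cutoffs and recording lengths, treating a slow fraction that continues to shrink with length as an upper bound. Overlapping windows are dependent, so obtain uncertainty by resampling cultures and cells. Report the time spent slow apart from the share of cells that remain slow, and state the duration of observation.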